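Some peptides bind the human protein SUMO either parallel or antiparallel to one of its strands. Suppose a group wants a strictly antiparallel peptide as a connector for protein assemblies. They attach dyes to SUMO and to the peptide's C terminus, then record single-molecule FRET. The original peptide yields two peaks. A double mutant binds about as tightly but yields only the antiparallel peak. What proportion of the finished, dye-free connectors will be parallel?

Such histograms can arise in two ways. The mutation may abolish parallel binding, or it may weaken it slightly while the dye does the rest. A dye, even on a terminus, meets different surroundings in each orientation and can destabilize just one. The original peptide can still show both peaks, and binding stays tight through the other orientation. Without dye, most mutant connectors might be parallel. Recording more molecules cannot settle this.

1. Model the dyes in both orientations, choosing sites clear of both interfaces and the mutations.
2. Establish a readout that needs no dye. If the orientations differ mechanically, pull single complexes through site-specific tethers, accepting only traces in which a known marker domain on each partner unfolds.
3. Classify whole traces, since a strong complex can break at low force after a stabilizing domain unfolds. Confirm that fractions are independent of pulling speed and that opposing mutations shift them in opposite directions.
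4. Compare the original peptide's fractions between methods. A depleted parallel FRET peak warns that mutations against it will look too effective.
5. Make the decisive comparison by measuring the mutant, labeled and unlabeled, in that same independent assay. Ideally include both forms of the original, but do not substitute them for the mutant, because dye and mutation effects need not be additive.
6. Express each parallel fraction f as odds, f/(1−f). Labeled over unlabeled odds gives dye bias. Unlabeled mutant over unlabeled original odds gives the mutation's effect.
7. Report the unlabeled mutant's fraction, and move the dye as a further check.

Evidence on the size of this bias is thin, so borrow no correction factor. Brief contacts during pulling may also reflect association rates instead of equilibrium, so vary contact time if the assemblies will age. FRET fractions suffice when the same labeled construct is used under similar conditions, or when labeling demonstrably leaves that variant's populations unchanged.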